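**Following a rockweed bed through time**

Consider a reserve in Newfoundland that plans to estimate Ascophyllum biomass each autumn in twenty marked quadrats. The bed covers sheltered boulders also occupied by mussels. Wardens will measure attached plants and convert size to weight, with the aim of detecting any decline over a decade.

Although length × maximum circumference squared best predicts harvested weight, experience on the shore suggests that mussels exaggerate this girth and that parting heavily fouled shoots can break them. A year with fewer mussels could thus resemble a decline.

Basal circumference offers a less disruptive option, with a weaker calibration and an undetermined gain in accuracy under fouling. It is taken around all shoots 2–3 cm above the holdfast. Plants harvested outside the quadrats and cleaned supply a regression of log mass on log(length × basal circumference). The wardens should record both dimensions every autumn, starting with the first.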